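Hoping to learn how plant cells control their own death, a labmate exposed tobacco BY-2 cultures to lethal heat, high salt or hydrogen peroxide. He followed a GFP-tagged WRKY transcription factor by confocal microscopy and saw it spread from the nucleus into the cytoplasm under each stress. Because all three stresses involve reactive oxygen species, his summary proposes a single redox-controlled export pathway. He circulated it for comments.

Image a similarly sized nuclear paralog, tagged the same way, under all three stresses at matched times before rupture. Dying cells may release a protein selectively under one stress and nonspecifically under another, so similar pictures do not establish one pathway. For both proteins, divide background-subtracted cytoplasmic intensity by cytoplasmic plus nuclear intensity, and compare with untreated variation. Wherever only the target shifts, report selectivity relative to that paralog. Wherever both shift, release is not specific to the target. If the paralog might share the redox control, substitute an unrelated soluble nuclear protein.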